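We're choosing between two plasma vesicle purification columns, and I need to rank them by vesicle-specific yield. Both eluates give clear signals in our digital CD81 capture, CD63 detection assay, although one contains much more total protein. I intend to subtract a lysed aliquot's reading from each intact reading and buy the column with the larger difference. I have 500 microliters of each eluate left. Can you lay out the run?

Make the aliquots you subtract by sonicating for about 20 minutes, chilled and with no detergent added. Lysis with Tween-20 can lift the reading to nearly three times its starting value, making your differences negative and your ranking meaningless. The likely reason is that mild disruption creates extra membrane pieces that still bind both antibodies. Prolonged sonication probably leaves few that do.

First, treat matched portions of each eluate for 0, 5, 10, 20 and 30 minutes. Read equal inputs with a blank, and convert average enzymes per bead to a remaining fraction, (treated − blank)/(untreated − blank). Pick the shortest duration at which both eluates settle near background. Check both, because this behavior is only thinly documented and may differ in less pure material. Where possible, verify with single-protein assays that CD81 and CD63 survive.

Next, run untreated and sonicated replicates within the quantifiable range, subtract, and correct for dilution, eluate volume and starting plasma volume. If either eluate stays well above the blank, investigate before ranking the columns.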